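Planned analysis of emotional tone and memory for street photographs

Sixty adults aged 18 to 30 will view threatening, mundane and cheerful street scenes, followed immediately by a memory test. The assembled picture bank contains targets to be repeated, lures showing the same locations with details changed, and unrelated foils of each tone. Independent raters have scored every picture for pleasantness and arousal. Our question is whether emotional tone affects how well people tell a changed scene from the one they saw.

Responses. Standardized instructions will define "old" as identical, "similar" as resembling a studied scene, and "new" as wholly unfamiliar. A two-choice test would pool participants who detect the change with those to whom the original simply does not occur.

Primary outcome. Lure discrimination is P(similar | lure) − P(similar | foil), obtained for every participant at each tone. The foil term corrects for readiness to answer "similar" to that kind of picture. A repeated-measures ANOVA will test the effect of tone.

Secondary outcomes. Recognition is P(old | target) − P(old | foil). We will also tabulate P(new | lure) − P(new | target) for continuity with the literature. It can put mundane scenes first while the primary outcome puts them last, and it will not count as successful discrimination.

Checks. We will publish all response proportions, showing whether missed lures went to "old" (suggesting confusion) or "new" (suggesting failed retrieval). Before crediting valence, we will compare high- and low-arousal halves within each tone, matched on pleasantness.

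Scope. Exposures will last 2.5 seconds, because an emotional advantage may not hold at a second or less.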